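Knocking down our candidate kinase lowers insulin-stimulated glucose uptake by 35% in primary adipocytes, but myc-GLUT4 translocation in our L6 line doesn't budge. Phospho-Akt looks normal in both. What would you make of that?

My first guess is that the kinase matters for something adipocytes have and the L6 reporter misses, most likely the amount of endogenous GLUT4 or its storage in the insulin-responsive compartment. Myc-GLUT4 is overexpressed from a constitutive promoter, so it can hide both. Normal phospho-Akt argues against an upstream signalling defect, but you've changed both cell type and assay, so you can't yet say that translocation is spared in adipocytes.

First, check that the kinase is expressed in L6 and depleted equally well at the protein level. Then blot your adipocyte lysates, unboiled, for GLUT4 and GLUT1, along with PPARγ and adiponectin. If GLUT4 alone is down, use qPCR to separate reduced expression from increased turnover. If the adipocyte markers fall too, suspect dedifferentiation or poor health, as primary adipocytes lose GLUT4 quickly in culture. Look at absolute basal uptake as well, because a proportional drop with an unchanged fold response suggests reduced capacity.

If GLUT4 levels are normal, a trafficking defect in the adipocytes comes next. The most informative experiment is to measure both uptake and surface GLUT4 in both cell types, at zero, about 1 and 100 nM insulin, adding an intermediate dose for the less sensitive L6 cells. Plasma membrane fractionation will work for endogenous GLUT4 in adipocytes. If surface GLUT4 falls, check phospho-TBC1D4, which helps place the defect at that step or further downstream. Use L6 myotubes if you've been using myoblasts.

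If uptake falls while surface GLUT4 holds, consider transporter activity or hexokinase, since deoxyglucose accumulation also depends on phosphorylation. A short 3-O-methylglucose assay separates these because it measures transport alone.

Before investing much, confirm the 35% drop with a second independent siRNA, ideally followed by rescue with wild-type versus kinase-dead protein. If primary cells prove too limiting, 3T3-L1 adipocytes are a better follow-up model than L6. Measure endogenous GLUT4 in the parental line, because tagged GLUT4 in 3T3-L1s can miss knockdown effects despite responding normally to insulin. Whether that holds in L6 is uncertain, so check uptake in L6 cells without the reporter before calling the effect specific to adipocytes.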